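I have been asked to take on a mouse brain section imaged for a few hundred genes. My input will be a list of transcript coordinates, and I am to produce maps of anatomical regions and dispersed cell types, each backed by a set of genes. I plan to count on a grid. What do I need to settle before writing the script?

The width of the grid comes first, because I will extract signatures with independent component analysis. My instinct is to match a cell at 10 µm. But in at least one section of this kind, that width gives many more single-gene components than wider bins, and I need gene sets. At 40 µm I lose detail, yet microglia, astrocytes and endothelial cells still come through alongside the anatomy.

My script will remove bins with under five transcripts, run sctransform on every gene and request 100 FastICA components. It will make each component's most extreme weight positive and keep those with kurtosis over 3. I will label them from genes and maps, then cluster on the ones I can interpret.

Should anyone need sharper maps, I will rerun one section unchanged at 10, 20 and 40 µm. I would accept a smaller width only if the dispersed types kept several coherent markers and the clusters stayed readable. Nobody has asked for that detail, so I am setting the width to 40 µm.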